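Big colonies look like successes after yeast CRISPR editing. Yet when the plasmid carries two GAL1 promoters, they tend to be unedited. Recombination between the promoters probably discards the costly cutting machinery, letting those cells race ahead. Wherever growth precedes inspection, vigour may mean that a handicap has been evaded.

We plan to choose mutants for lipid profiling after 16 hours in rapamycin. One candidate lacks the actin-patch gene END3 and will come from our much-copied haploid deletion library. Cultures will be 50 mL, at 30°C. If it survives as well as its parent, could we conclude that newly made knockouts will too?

No such conclusion follows from a handicapped strain with a long history of growth, because each passage favours cells that compensate. Library copying corresponds to colony growth, and a probable suppressor to the rearranged plasmid, so survival will be overestimated. Here, however, the deletion remains, and confirming it by PCR won't expose the escape.

Fresh end3Δ cells die extensively during 16 hours in rapamycin, even when the library version copes.

1. Spot library, parent and fresh strains at permissive and high temperatures. Sensitivity confined to fresh knockouts suggests suppression.
2. Deplete degron-tagged End3 and its partner Pan1 with 250 µM auxin for 90 minutes before rapamycin, and confirm their loss.
3. Harvest early, trying three hours, after checking that cells are alive and control lipids have responded.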